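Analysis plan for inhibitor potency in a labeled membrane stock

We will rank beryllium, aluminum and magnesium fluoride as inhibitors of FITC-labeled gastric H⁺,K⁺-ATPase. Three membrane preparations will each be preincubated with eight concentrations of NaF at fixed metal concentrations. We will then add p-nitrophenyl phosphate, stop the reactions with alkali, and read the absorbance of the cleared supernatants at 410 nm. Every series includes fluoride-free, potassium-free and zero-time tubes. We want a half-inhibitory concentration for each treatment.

Fit all three inhibition curves in the same way, aluminum included. Aluminum fluoride is troublesome when FITC emission serves as the measure of conformation, because it can quench the dye nonspecifically. Here the measured quantity is p-nitrophenol absorbance. The label's brightness never enters the calculation, and the labeled pump remains sensitive to aluminum fluoride.

1. Subtract the matching zero-time absorbance from each reading, and confirm that product accumulates linearly over the assay period.
2. Subtract the potassium-free rate to obtain potassium-stimulated activity.
3. Express that activity as a percentage of the fluoride-free value for the same metal.
4. Fit activity = 100/[1 + (c/IC₅₀)ⁿ], where c is added NaF and n is the slope coefficient. Extend any series that fails to bracket half inhibition.
5. Fit each preparation separately, average log IC₅₀, and report the geometric mean with its 95% confidence interval.

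Preincubation time, temperature and pH will be identical across treatments. We will report the ranking as apparent potency at the stated metal concentrations, since each mixture contains several fluoride species.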